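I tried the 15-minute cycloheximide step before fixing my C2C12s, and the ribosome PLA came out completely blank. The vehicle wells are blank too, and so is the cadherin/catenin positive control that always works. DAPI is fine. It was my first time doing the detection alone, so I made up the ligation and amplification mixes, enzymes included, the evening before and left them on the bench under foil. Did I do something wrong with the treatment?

Your treatment is very unlikely to be the problem. The ligase and polymerase almost certainly lost activity overnight, diluted and at room temperature. Losing either blanks every well, including your positive control, while leaving DAPI normal. It's an easy mistake on a first solo run.

Next time, keep the enzymes in a freezer block, dilute the buffers just before use, and add each enzyme immediately before its mix goes on the cells. For standard Duolink, that's ligase at 1:40 for 30 minutes, then polymerase at 1:80 for 100 minutes, both at 37°C in a humid chamber. Thaw the ligation buffer completely and keep the amplification mix dark.

Before using more treated cells, run one cadherin/catenin well and a no-primary control with fresh mixes. If the spots return, repeat your experiment with the same cycloheximide step. If it's still blank, check whether the enzyme stocks were also left out, then confirm that you used both PLUS and MINUS probes and the right imaging channel. If those are all fine, borrow detection reagents from a working kit.

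Keep the blank slides, as the probes may still be bound. You can try soaking off the coverslip, washing in buffer A and repeating from ligation. Any signal would be a useful check, but use fresh samples for quantification.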